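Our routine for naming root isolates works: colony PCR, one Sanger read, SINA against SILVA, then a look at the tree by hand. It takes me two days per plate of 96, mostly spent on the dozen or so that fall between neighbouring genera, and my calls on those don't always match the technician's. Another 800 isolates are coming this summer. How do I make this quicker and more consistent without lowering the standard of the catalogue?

Write down a decision rule, let a script apply it, and allow "genus unresolved" as a result. Your awkward dozen probably lack enough signal in one read, so longer inspection won't make you agree.

Automate quality trimming, requiring about 600 good bases and flagging mixed traces for restreaking. Run SINA against one fixed SILVA release, alongside a search of type strains from LTP. As a starting rule, accept a genus when both agree, identity is at least 97%, and the next genus is at least one percentage point behind. Tune this on two or three finished plates, checking that it reproduces the calls you both trust.

Group identical reads so that each sequence is judged only once, but keep the isolates, since they may be different strains. For unresolved ones, sequence the other end from saved PCR product and place the assembled sequences on a fixed reference tree with EPA-ng, including type strains of every neighbouring genus. Expect about 100 this summer, best handled in one or two batches. If one family keeps giving conflicting calls, remove the gaps, realign its references and your sequences together with MAFFT, and rebuild its tree once. The reference alignment may well be fine, but small errors in it can shift genera that differ by only a few bases.

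Anything still ambiguous gets its family name, with the candidate genera noted. Some groups, notably Enterobacteriaceae, often resist even full-length 16S, so use genome sequencing for the isolates that matter.

Record the evidence and database version with each name, and both call a random 5% blind to check that the standard holds.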